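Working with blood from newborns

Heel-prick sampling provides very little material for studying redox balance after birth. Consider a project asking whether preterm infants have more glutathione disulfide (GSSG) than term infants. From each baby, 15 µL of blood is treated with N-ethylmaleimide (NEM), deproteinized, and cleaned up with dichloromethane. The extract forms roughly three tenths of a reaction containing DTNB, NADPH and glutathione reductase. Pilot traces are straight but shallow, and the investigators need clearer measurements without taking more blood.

The usual first response is to add more reductase. However, the enzyme also reduces DTNB directly, so the blank rises along with the signal. The better target is the cleanup, since dichloromethane extraction forfeits about half the cycling rate, probably by leaving solvent in the water. Chloroform and ethyl acetate forfeit more. Putting standards through the same cleanup prevents falsely low results but makes no trace steeper.

Substitute 1-octanol, which scarcely enters water and permits about 95% of the full rate. Agitate the acid supernatant for two minutes with five times its volume of octanol, separate the phases by centrifugation, and discard the upper one. Three such passes lower NEM from 2 mM to about 16 µM. The sample needs no evaporation and is ready once neutralized to about pH 7.4.

Process the standards likewise, subtract the blank, and hold all solutions at a common temperature. The benefit has been examined only narrowly, so test a processed standard against GSSG in buffer before using infant samples. Look for similar rates, with the lowest standard reaching at least triple the blank rate.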